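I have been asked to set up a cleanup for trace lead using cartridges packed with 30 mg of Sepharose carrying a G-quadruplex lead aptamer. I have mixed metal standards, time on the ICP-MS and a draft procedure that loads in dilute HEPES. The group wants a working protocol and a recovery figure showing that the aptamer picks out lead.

Recovery alone cannot show that. In dilute buffer, DNA sorbents tend to hold divalent metals whatever their sequence, so I need a medium that suppresses this background. I will replace HEPES with 5 mM MgCl₂ alone at pH 6.0. Magnesium probably occupies the nonspecific sites, although that is unproven.

Working at 4 °C, I will condition with 5 mL, load 1 mL containing 30 ng of each metal, and wash with a full 5 mL, since short washes discriminate less well. The medium is unbuffered, so I must check pH after adding standards. For elution I will use three 250 µL portions of room-temperature 1 mM EDTA at pH 6.0, each held for seven minutes.

A poly-T cartridge will run alongside, and I will measure every metal in each flow-through, wash and eluate. I expect roughly 80% of the lead in the aptamer eluate, about 10% in the control eluate, and little cadmium or cobalt. A high control means lengthening the wash or revisiting the medium. Copper will accompany lead regardless.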